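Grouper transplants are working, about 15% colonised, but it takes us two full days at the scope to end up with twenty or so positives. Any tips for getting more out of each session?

My first move would be to tighten recipient stage, since a few days can change colonisation considerably. Split one spawn across three ages using the same donor stock, record body length, and choose the stage giving the most surviving positives per 100 injected. Survival matters as much as percentage with grouper.

- Use immature donors where possible, as they are richest in spermatogonia. If the testes contain much sperm, try a Percoll gradient.
- Keep cells cold, filter them, add DNase and remix before each loading to prevent clogs and uneven doses.
- Prepare needles and grooved agar plates the day before, and have a helper anaesthetise and recover small batches while you inject.
- Check the first ten larvae under fluorescence, if your cells are labelled, to catch gut injections or leakage early.
- Move larvae in water and recover them with gentle aeration at matched temperature and salinity, because handling losses waste good injections.

If most of those two days goes on screening, score 30 to 40 fish per batch to estimate the rate, grow on the best batches, and identify individuals later by genotyping milt or gonad biopsies. That costs tank space, so it suits making broodstock best. Timing each step next session will show you where the hours go.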